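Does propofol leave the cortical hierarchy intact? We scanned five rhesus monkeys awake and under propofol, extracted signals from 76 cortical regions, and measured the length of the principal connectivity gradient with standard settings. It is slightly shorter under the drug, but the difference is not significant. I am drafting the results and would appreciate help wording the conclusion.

Hold off on calling it intact. Standard settings keep about eight connections for each of your regions and compare them by normalized angle. That combination can miss anaesthetic contraction that appears with a cosine kernel or denser matrices. It may wash out contrast, although that explanation is untested.

Write down a fixed set of reruns: cosine at 10% density, plus normalized angle at 50% and 90%. Denser cosine runs are worth adding, though the benefits may not accumulate. Don't spend time tuning alpha, as 0.5 will do.

Look for disconnected affinity graphs, especially with sparse cosine, because they can produce huge ranges. If you find one, use a higher density for all scans.

Within each variant, compare maximum minus minimum between states, accounting for repeated scans of each monkey. Present every standardized effect, including your original result, and label the reruns as exploratory because you have already looked.

The evidence behind this advice is modest, so judge by agreement in direction. If you have recovery scans, see whether the range widens again.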